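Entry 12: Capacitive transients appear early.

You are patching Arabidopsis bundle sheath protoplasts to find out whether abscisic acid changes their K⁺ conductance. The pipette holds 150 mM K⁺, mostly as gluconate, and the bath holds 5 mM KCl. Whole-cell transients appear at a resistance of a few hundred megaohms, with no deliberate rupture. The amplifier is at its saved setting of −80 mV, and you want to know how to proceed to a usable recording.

If you wait at −80 mV and lose the cell, you may wrongly blame the protoplast batch. In cells that break in before a gigaseal forms, sustained negative voltage often makes inward current grow until the recording fails. Brief negative pulses are tolerated.

1. Change the holding command to 0 mV now, and set it there before touching the next cell.
2. Let the current fall and level off, which usually takes no more than ten minutes. Increasing inward current warns of failure.
3. Test input resistance and access with small steps, since even a bad seal passes little current near zero.
4. Rest the cell at 0 mV for 20–30 seconds after every sweep.

Most of the AKT2-like conductance can remain active at this hold. Switch off ordinary leak subtraction, which would remove real current, and include positive steps to close the channels.

This remedy reflects one laboratory's experience with protamine-coated pipettes, and no safe voltage threshold is known. Before adopting a more negative hold, compare drift and survival in pilot cells.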